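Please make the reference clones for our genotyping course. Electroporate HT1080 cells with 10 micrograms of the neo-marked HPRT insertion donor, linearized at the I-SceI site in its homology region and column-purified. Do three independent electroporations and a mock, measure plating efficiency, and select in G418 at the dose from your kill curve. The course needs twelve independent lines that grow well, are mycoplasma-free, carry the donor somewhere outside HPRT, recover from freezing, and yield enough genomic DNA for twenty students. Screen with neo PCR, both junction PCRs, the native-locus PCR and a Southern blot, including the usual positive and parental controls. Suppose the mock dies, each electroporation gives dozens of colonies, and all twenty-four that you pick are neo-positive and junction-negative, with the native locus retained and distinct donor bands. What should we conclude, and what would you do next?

Twenty-four clones with the donor outside HPRT is what I would expect. Cutting within the homology encourages targeting, but random integration still usually dominates by a wide margin in human cells. Even if one resistant colony in a hundred were targeted, I would find none in a sample this size nearly four times out of five. The result says little about targeting efficiency, and random integrants are what the course needs.

Could I be overlooking a targeted clone? An insertion donor duplicates the homologous region, so the native-locus PCR might remain positive after targeting, even with the single X of this male line. I would not trust that band alone. However, both junction PCRs are negative, and provided their positive controls amplified, they could have detected the event. The Southern supplies separate evidence, since correctly targeted clones would share a predicted fragment, whereas mine have distinct donor bands. Testing with 6-thioguanine would add little to that.

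I also need the donor to be integrated and the lines to be independent. The dead mock argues against survival through weak selection. Leftover plasmid could give a neo PCR product, but it would not explain sustained resistant growth with different bands in each clone. Those differences also make sibling colonies unlikely, even within one electroporation. Some lines may carry several copies, which the specification allows. What I have not yet shown is that they grow, thaw and yield DNA well, and twenty-four candidates leave comfortable room for losses.

I conclude that these are independent integrants outside HPRT, and I will carry on as requested. I'll expand the healthy growers from all three electroporations, test for mycoplasma, freeze stocks and thaw a vial of each to confirm recovery. Twelve that pass will go to the course with their genotyping records and enough genomic DNA for twenty students.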